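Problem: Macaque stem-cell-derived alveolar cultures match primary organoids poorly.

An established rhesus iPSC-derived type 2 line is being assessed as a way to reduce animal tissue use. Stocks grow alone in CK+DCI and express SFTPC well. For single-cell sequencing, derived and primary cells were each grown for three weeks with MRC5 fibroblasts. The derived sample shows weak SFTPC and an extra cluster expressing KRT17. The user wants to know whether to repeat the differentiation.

Calling this a failed differentiation would blame the line for something the assay may have caused. In human iPSC-derived type 2 cells, MRC5 coculture reduces SFTPC and induces a KRT17-positive transitional subset within a week. Extended culture raises KRT17 too. Identical treatment can therefore exaggerate the distance from primary cells.

Check: This evidence comes from one human line with one feeder and medium, and may not transfer to macaques. Split the stock, grow it for seven days with and without MRC5, and measure SFTPC and KRT17. Note growth rates as well.

Remedy: If coculture causes the shift, repeat the comparison with feeder-free derived cells. Start primary cells with their fibroblasts about 21 days ahead, and derived cells at 400 cells/µL of Matrigel about seven days ahead. Adjust these human timings until both reach similar confluence together. Use CK+DCI throughout, capture on one day, include uncultured cells from the same animals, and avoid selecting on SFTPC. Record that remaining differences may reflect feeders or culture length as well as origin.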